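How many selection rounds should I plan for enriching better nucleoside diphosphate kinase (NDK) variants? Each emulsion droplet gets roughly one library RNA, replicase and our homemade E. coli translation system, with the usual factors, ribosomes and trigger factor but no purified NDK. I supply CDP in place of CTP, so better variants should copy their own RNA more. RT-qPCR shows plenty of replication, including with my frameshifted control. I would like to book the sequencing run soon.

Most people would first add rounds or shorten the incubation, but neither removes a CTP source shared by every droplet. Your frameshifted control suggests that host NDK is feeding inactive variants, so you may simply enrich RNAs that copy quickly. A 0.1% contaminant of a micromolar protein already gives nanomolar enzyme.

Rebuild the mixture without trigger factor. Its preparations can hold substantial NDK activity even after rigorous repurification, and translation works without it. Run each other tagged protein over two successive affinity columns, trying high salt and nonionic detergent in the washes. Wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100, then exchange them thoroughly into low-salt buffer.

Experience with this cleanup comes from one laboratory, so check yours. Measure CTP-dependent ATP formation from ADP against a blank and 1.6 and 16 nM NDK standards. Translation yield will probably fall, so also confirm that intact RNA now outreplicates the frameshift in droplets.

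Then measure enrichment in one mock round with those two RNAs, and use it to plan your rounds.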